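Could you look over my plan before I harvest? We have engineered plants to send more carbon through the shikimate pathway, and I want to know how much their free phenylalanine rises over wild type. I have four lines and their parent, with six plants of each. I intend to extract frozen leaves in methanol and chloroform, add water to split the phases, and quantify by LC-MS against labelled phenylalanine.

Replace the water with cold 1% 2-amino-2-methyl-1-propanol at pH 10. Your lines may accumulate arogenate, and unbuffered extraction turns about half of it into phenylalanine. That can inflate their readings severalfold while barely affecting wild type. Labelled phenylalanine won't reveal this, because it tracks only losses.

Freeze-dry the upper phase and redissolve it in 80% methanol with 1 mM NaOH. Separate by zwitterionic HILIC, since arogenate also forms phenylalanine ions inside the spectrometer. If two peaks appear at m/z 164.071 in negative mode, count only the one matching your standard's retention time.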